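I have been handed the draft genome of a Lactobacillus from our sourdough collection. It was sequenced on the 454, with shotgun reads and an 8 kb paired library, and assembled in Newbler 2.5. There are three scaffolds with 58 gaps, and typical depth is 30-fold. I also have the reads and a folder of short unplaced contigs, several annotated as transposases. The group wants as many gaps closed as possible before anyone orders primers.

I should bridge the gaps with existing contigs, accepting strong local overlaps even where a repeat's tip disagrees, and then trim that tip in favour of the unique flank. A collapsed repeat pools reads from several loci, and its end can run into the flank of just one. Everywhere else, a true overlap stops early. Demanding end-to-end agreement would lose those bridges, and merging untrimmed would import sequence from elsewhere. Concatenating would also duplicate overlaps that can reach hundreds of bases.

First I will search each gap-facing 1,000 bases against all contigs with BLASTN, on both strands. My starting thresholds, which are not optimised, are identity above 95% and E-value below 1e-10 on the aligned segment alone. I will keep correctly oriented hits extending into the gap, and divide their depth by 30 to estimate copy number. No tip-length limit is established, so I must inspect the alignments and see whether leftover tips match other gaps' flanks.

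I will search onward from each added contig until the sides meet, reusing repeats as needed. Then I will align the path, trim the disagreeing tips, and only afterwards build the consensus, counting each overlap once.

Where flanks also join directly, I will test the insertion first, because target-site duplications can create false joins that survive read mapping.

Next I will compare lengths with the paired estimates. A fill one repeat short suggests a tandem, so I will join two copies with 50 Ns and seek correctly spaced spanning pairs, which show only that a tandem exists somewhere. For overlong fills, I will look for clipped reads supporting an empty site in another strain. Similar alternatives with partial depth stay separate as unassigned variants.

Finally, I will remap pairs, revisit joins below about fivefold depth, and polish repeat interiors using uniquely anchored long-insert pairs. Unsequenced regions, ribosomal operons and long arrays of short repeats go on the PCR list.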